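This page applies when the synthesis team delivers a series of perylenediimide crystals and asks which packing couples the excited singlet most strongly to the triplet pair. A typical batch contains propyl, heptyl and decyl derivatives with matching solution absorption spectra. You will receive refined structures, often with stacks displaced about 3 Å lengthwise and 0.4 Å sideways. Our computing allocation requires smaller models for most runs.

1. View the complete dimers before cutting. At these displacements, chains can lie over the neighbouring π core and alter the coupling up to about twofold, even when spectra match.
2. Keep contacting chains through the contacting atoms, and at least to ethyl, without changing their orientation or the packing. Hydrogen and methyl both lose the contact, so their agreement proves nothing about convergence.
3. Generate ground, excited singlet, triplet, cation and anion monomer states with CASSCF(8,8), because the dimer states are built from them.
4. Mix both charge-transfer configurations separately into the singlet (i) and triplet pair (f), since they supply most of the coupling.
5. Calculate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²) from Hamiltonian elements H and overlap S. Try both excitons, as the dark one may dominate.
6. Check every packing with contacts against its full substituent at one affordable level, extending the cap if they disagree. Ethyl has had little validation.
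7. Leave packings unranked unless their difference clearly exceeds the remaining error, which can have either sign.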